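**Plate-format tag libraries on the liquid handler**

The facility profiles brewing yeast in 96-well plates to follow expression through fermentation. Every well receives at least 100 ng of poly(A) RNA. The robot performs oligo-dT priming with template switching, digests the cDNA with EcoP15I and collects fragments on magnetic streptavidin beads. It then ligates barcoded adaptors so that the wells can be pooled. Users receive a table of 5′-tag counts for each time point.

1. Stock the deck with an oligo-dT primer and a switching oligo that each have 5′ biotin-TEG. This is the key choice. An ordinary primer seems right for a 5′ capture, but it can form side products that carry its sequence through the washes. Modifying it reduces their formation.
2. Confirm that only the switching oligo contains the handle used for final amplification. The magnet will also retain tail-end fragments, and a common handle would let them amplify.
3. Dispense each oligo to about 1.2 µM. After reverse transcription and RNA hydrolysis, run about three PCR cycles with two biotin-TEG primers, so that the new strands keep the modification.
4. Following digestion, capture and ligation, run about twelve cycles from the handle and adaptor. Never skip this stage, since it is what enriches 5′ tags over tail ends.
5. Before committing a plate, give a few wells identical RNA with either modified or ordinary primer. Compare their percentages of raw reads containing the primer in either direction. The practice has little documentation, so its value in this format needs confirming.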